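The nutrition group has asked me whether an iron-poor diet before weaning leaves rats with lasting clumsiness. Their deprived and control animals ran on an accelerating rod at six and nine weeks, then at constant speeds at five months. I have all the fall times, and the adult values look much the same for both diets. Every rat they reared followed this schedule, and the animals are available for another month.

Each fall time arises from a rat using its underlying coordination plus whatever it learned on earlier rides. A deprived rat could thus reach a control's score through practice. Sharing a schedule does not cancel that effect, since the weaker group may improve more, even from a different rod programme.

I will first tabulate every animal's earlier trials and ages. With no naive rats left, what I chiefly need is a demanding, unfamiliar challenge, so I will book a rapidly reversing rod. That same week I will repeat the constant speeds, to avoid confusing deterioration with unmasking. I want each trial and sex displayed separately, because any gap might be brief.

Trouble with reversals alone would suggest compensation, though I could not separate novelty from difficulty. Matching controls on both tasks would favour preserved coordination.

I am extrapolating from sparse evidence in mutant mice. Randomising a future batch to practice or none would test whether it applies here. Meanwhile, my summary must say that the rats were already trained and that a compensated deficit remains possible.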